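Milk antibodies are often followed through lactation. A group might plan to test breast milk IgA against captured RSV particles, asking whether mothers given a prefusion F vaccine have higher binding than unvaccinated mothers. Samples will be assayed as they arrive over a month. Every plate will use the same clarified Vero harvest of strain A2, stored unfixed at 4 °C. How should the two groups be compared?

Replace the refrigerated stock with virus used on harvest day or fixed as soon as it is collected. The untreated stock will be almost devoid of prefusion F from its third day onward. IgA specific for that form would then go largely undetected, and a real difference between the groups could shrink or be missed. Continued binding to other viral epitopes could make the plates look satisfactory.

Obtain the antigen from a 60–63-hour harvest, scraped and clarified cold and never sonicated. To keep it, treat it for 24 hours at 25 °C with approximately 0.05% formaldehyde, dialyze against 550 mM sodium chloride, and store aliquots at −80 °C. Establish inactivation with a separate test.

Fixation slows the loss without guaranteeing a good batch, so measure prefusion F with AM22 and total F with motavizumab against a stabilized prefusion standard, and select a batch with a high ratio.

Bank the milk and assay it together, placing both groups and a reference milk pool on every plate. Then compare log IgA titers between the groups.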